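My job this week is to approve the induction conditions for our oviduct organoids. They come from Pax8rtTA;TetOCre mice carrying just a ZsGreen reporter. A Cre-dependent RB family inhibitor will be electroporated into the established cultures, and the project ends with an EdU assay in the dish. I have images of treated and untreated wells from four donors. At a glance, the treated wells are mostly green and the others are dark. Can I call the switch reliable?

A rushed verdict could reject this driver over a danger our experiment doesn't have. I know Pax8rtTA;TetOCre recombines thymic epithelium without doxycycline, even when the oviduct is clean, and that mice with Cre-dependent RB family inactivation can die of thymic overgrowth. If we were breeding the inhibitor in, I would collect untreated thymus and any other tissue it could harm.

But our inhibitor first meets these cells in the dish. The donors never carry it, and nothing goes back into an animal. The only tissue it can affect is the one I have already imaged, so the usual comparison is right.

I'll set the green threshold using reporter-negative cells, then count green over total epithelial cells in each well. I'll average wells within each donor and compare treated with untreated as four pairs. Because recombination is permanent, I'll keep untreated wells going for the full assay period and include them again after electroporation. If induction is high and those controls remain near background, I'll approve the conditions and move on to EdU.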